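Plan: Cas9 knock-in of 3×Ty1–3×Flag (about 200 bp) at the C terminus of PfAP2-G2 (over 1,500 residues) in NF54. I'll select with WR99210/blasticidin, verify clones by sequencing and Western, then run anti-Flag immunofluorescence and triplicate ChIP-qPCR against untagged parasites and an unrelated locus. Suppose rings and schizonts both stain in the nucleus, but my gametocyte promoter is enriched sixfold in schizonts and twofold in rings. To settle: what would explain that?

Nuclear staining shows where a protein resides, whereas ChIP measures how often it can be crosslinked to one locus, so the two observations need not track each other.

The tag could conceivably disturb the factor. However, about 200 bp adds only 7–8 kDa to a protein of well over 150 kDa. Its acidic Flag repeats could affect nearby contacts, but to create this pattern they would have to weaken binding selectively in rings. With full-length protein, nuclear staining and enrichment at the expected promoter, that is unlikely.

The selection drugs also do more than select. Blasticidin can favour parasites with altered clag3 expression and nutrient uptake, and cloning can fix epigenetic differences from untagged NF54. Both stages come from the same clone, though, and neither effect offers an obvious route to a threefold, Flag-dependent difference.

Sample composition matters more. Schizonts contain many nuclei and abundant haemozoin, which can adsorb material and inhibit PCR, while rings yield little chromatin relative to red-cell carryover. Stage-matched untagged parasites and the unrelated locus largely account for stickiness and inhibition, and input normalisation accounts for genome number. Scarce ring chromatin could still compress enrichment, so similar chromatin amounts should be used, with Ct values comfortably within range.

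The likeliest explanation is stage-dependent occupancy: PfAP2-G2 is nuclear at both stages but occupies this promoter more in schizonts, through greater abundance per nucleus, greater promoter accessibility or stage-specific partners. A stage-resolved Western normalised to histone H3 would test abundance. Twofold in rings suggests weak binding, and the threefold ratio is only approximate as a measure of occupancy.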